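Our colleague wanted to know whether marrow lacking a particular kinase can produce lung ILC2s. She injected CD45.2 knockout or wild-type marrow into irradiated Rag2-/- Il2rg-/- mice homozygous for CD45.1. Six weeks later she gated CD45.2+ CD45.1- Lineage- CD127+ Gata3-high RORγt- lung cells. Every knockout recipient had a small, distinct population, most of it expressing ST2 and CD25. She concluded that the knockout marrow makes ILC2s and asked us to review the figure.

A hasty count could credit host cells to the graft if both shared a CD45 allele. Lungs of this strain can retain Lineage- CD127+ cells, some Gata3-high, that lack ST2 and CD25. Not every lab finds them, so shared-allele experiments need a check of the colony's own untransplanted mice. Here, however, the hosts are CD45.1 and the donors CD45.2, so her gate already excludes host cells. Her ST2 and CD25 staining also demonstrates maturity. The conclusion stands, and she can report the figure as it is.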